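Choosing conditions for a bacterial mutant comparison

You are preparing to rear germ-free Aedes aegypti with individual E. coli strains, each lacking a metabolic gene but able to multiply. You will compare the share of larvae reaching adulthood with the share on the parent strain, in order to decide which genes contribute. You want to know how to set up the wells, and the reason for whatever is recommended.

A mutant can match its parent at one inoculum and fall short at another. With fish food as the diet, MG1655 fadE and fadH knockouts give normal adult numbers at about 10⁸ CFU/mL, but only half to two-thirds of larvae mature from a low dose. For other genes or diets, you must compare doses to find out.

The cause has not been established. A large inoculum might supply enough metabolites to cover for the lost pathway. It might instead bypass an early colonization lag, though the mutants' normal growth argues against that. The procedure is the same in either case.

Set up parent and mutants at both a low dose and about 10⁸ CFU/mL, with axenic controls. Begin at 10³ CFU/mL, confirm by plating, and increase it if the parent supports larvae inconsistently. Track CFU in water and larvae, including fourth instars. If a failing mutant is scarce, try an intermediate dose before invoking metabolism. If its counts are normal, complement the gene. Base your screen on the low dose, and never dismiss a gene using the high dose alone.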